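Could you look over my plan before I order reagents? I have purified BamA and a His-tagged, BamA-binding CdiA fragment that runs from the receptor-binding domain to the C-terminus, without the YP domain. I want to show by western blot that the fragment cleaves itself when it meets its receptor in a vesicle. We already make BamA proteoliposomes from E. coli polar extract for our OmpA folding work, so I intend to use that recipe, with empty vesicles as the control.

Order DMPC (14:0 phosphatidylcholine) for this experiment. CdiA appears to dock on BamA and insert itself, so a lipid that supports OmpA folding need not serve it. In polar extract, expect no detectable cleavage. Saturated C10–C14 phosphatidylcholines work, and DMPC works best.

Prepare BamA and empty DMPC vesicles identically. Incubate 1 µM CdiA with about 2.5 µM BamA for four hours at 25 °C, then calculate cleaved/(cleaved + uncleaved). Expect roughly seven tenths cleaved with BamA and a tenth without, so the thin bilayer still leaves receptor dependence clear.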